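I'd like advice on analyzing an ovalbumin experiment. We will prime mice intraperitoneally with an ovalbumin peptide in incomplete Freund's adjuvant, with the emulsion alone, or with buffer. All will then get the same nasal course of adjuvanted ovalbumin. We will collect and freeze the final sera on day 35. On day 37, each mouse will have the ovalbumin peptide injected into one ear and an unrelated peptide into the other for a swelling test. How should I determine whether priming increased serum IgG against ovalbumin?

You can analyze these titers in the usual way. An unrelated peptide becomes a concern when it is given as the priming control, ahead of the nasal protein. At least one lowers the later titer about threefold in mice, which makes a neutral test peptide seem beneficial. Yours goes in two days after the sera are frozen, so nothing it does can reach those samples. Your priming comparison also already has a peptide-free baseline.

Titrate all the day 35 sera against whole ovalbumin, with the groups distributed across plates. Log-transform the titers and run a one-way ANOVA. Estimate the difference between peptide-primed and emulsion-only mice, then back-transform it and its confidence limits to obtain a fold change. Comparing emulsion with buffer gives the adjuvant's own contribution.

Treat ear swelling as a separate outcome, with the unrelated peptide serving as its specificity control. Keep your three groups and your schedule, and report the peptide group's titer as higher than with emulsion alone if the fold-change interval lies wholly above one.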